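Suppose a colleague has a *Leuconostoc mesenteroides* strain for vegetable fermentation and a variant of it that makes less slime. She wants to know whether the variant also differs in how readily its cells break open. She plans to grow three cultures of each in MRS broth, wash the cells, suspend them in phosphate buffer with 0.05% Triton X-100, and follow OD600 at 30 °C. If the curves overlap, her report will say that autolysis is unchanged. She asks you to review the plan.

Overlapping curves would support a narrower statement than she intends, namely that the strains lyse alike in Triton at 30 °C. Related strains can match in detergent, lyse only weakly in plain buffer at 30 °C, and still separate in plain buffer at 37 °C. This happens in certain lactococci. Whether *Leuconostoc* does the same is unknown, which is a reason to check before writing "unchanged".

She should vary detergent and temperature together, as follows.

1. Grow at least three independent cultures of each strain in her usual broth to an OD600 of 0.6.
2. Pellet the cells at 5,000 × g for 15 minutes at 4 °C, and wash them once in 50 mM potassium phosphate, pH 7.0.
3. Resuspend each culture in that buffer to an OD600 of 0.7, making one portion with 0.05% Triton and one without.
4. Load both portions and matching blanks into two microplates. Incubate one at 30 °C and the other at 37 °C, and read OD600 every 15 minutes.
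5. Subtract the blanks and calculate percentage lysis as 100 × (1 − ODt/OD0), where ODt is the reading at time t and OD0 is the starting reading.
6. Within each condition, compare the gap between strains with the variation among independent cultures.

The detergent-free wells at 37 °C are the most important addition, and they are the ones to run if she has room for only one condition.

If only plain buffer separates the strains, she should keep that condition and state it with the result. If a gap also shows in Triton, her standard assay is enough for later work. If both strains barely lyse, she should read for longer. If they lyse clearly and equally, including in plain buffer at 37 °C, she can report no difference under the conditions tested.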